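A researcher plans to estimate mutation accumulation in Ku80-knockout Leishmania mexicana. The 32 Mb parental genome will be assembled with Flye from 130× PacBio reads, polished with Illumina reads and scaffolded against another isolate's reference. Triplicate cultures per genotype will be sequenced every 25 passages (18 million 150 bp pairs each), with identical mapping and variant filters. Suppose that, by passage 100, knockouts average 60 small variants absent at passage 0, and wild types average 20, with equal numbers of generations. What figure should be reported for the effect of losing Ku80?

Each sample provides roughly 170-fold coverage (18 million pairs × 300 bases ÷ 32 Mb), which is ample for calling small variants that have reached appreciable frequency.

Residual assembly errors, or mistakes from scaffolding against another isolate, might seem capable of inflating the counts. However, these would also appear at passage 0 and be excluded, and both genotypes share the same reference and filters. They would not plausibly produce 40 extra variants only in the knockouts.

Because generations are equal, the counts can be compared directly. The ratio is 60 ÷ 20 = 3, and the excess is 40 variants per culture, or about 1.25 per Mb of assembly. Sequencing whole cultures misses rare variants, so these figures describe detectable accumulation rather than an absolute mutation rate per division. Uncertainty should come from the three replicate cultures per genotype.

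The figure to report is an approximately threefold increase in accumulated small variants on losing Ku80, equivalent to about 40 additional variants over 100 passages.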